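A gel slice cut to hold long fragments of a bacterial RNA sequencing library can contain many short ones, possibly carried there by diffusion. Their reads run into artificial adapter sequence, so software demanding a full-length genome match rejects them. Sites that make short RNAs are undercounted.

In sorting the outer cells of larval zebrafish hearts, anything showing a muscle label is usually discarded. Yet some true outer cells on the ventricle show it weakly, for unknown reasons, so that region is depleted. In each case, a test written for the standard specimen removes a particular subgroup, while the remainder looks convincing.

**Exercise**

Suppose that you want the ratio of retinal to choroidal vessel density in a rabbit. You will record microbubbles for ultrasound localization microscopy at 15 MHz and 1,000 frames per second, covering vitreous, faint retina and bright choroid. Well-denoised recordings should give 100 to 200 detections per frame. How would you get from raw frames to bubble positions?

**Solution**

It is tempting to accept just the brightest 200 peaks, but that defines a bubble by a property that weak ones lack. Retinal bubbles correspond to the short fragments and the ventricular cells. They are probably outranked by choroid, clutter and noise, pushing the ratio toward zero.

A cap can delete the whole retina even when it exceeds the true bubble count. Before attributing an absent layer to anatomy, rerun uncapped and compare it with the vitreous. Unlike recovering reads by trimming adapter, this admits false signals wholesale, so measurement needs cleaner input.

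Register the frames and apply singular value decomposition over about 800 of them. If tissue signal persists, add a 50 Hz high-pass filter, lowered for axial flow under 2.5 mm/s. Subtract the vitreous intensity's standard deviation and separate the flow directions. Then localize without a limiting cap, keeping tracks of at least 10 consecutive frames.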